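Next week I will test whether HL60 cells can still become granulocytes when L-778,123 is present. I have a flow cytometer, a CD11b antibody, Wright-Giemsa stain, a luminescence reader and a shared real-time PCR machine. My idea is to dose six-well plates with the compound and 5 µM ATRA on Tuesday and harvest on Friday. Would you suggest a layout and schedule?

The standard choice would be CD11b staining backed by a lobe count, but here the two can give the same wrong answer. Sustained L-778,123 holds both down even in differentiating cells, so let the PCR machine decide.

On Tuesday, seed wells with no treatment, compound alone, ATRA with vehicle, and ATRA with compound. Make a second set of the last two.

On Wednesday, at 24 hours, wash that second set and replate it without either agent.

On Friday, quantify ITGAM, ITGB2 and JAML transcripts relative to untreated cells. Check your reference gene's stability, as ribosomal transcripts drop during maturation. An ATRA-like rise, well beyond the untreated and compound-only wells, shows that the program is advancing. A block requires that rise to be missing in viable cells.

That same day, compare surface CD11b and respiratory burst between washed and unwashed wells. Both should develop after washout, although the nuclei will probably stay round. Keep the RNA assay in every repeat, since recovery alone could also mean that you lifted a reversible block.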